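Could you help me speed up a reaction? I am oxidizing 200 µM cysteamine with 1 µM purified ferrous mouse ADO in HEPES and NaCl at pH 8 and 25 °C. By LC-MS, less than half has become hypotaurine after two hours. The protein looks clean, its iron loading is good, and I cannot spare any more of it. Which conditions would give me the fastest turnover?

Run it in 55% glycerol. Your substrate is far below KM, so the rate follows kcat/KM, which should rise about sevenfold despite the viscosity. Glycerol seems to favor productive binding of cysteamine to the iron through both thiolate and amine. Plain buffer forgoes that gain, and a few percent does little.

1. Per milliliter, mix 688 µL of 80% (v/v) glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Water, enzyme and substrate supply the remaining 222 µL. Deduct any glycerol arriving with the enzyme.
2. Equilibrate with air at 25 °C, add ADO, and start with fresh cysteamine. Keep aerating gently, since oxygen transfer will be slower.
3. Compare initial rates at 0, 40 and 55%, each with an enzyme-free blank, and keep the fastest. The evidence is limited and does not extend above 55%.
4. Dilute your LC-MS samples and calibrate hypotaurine at each percentage, because glycerol changes ionization.

Leave out sucrose, PEG-200 and BSA, which inhibit. Expect a substrate half-life of around twenty minutes.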